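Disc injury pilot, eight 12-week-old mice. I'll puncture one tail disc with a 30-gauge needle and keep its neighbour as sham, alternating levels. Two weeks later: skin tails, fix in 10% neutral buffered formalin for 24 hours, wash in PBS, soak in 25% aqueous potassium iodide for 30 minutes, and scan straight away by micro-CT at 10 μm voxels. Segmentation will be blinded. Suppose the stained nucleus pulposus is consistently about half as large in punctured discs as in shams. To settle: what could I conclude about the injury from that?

Let's walk both discs through the processing. Skinning, formalin and PBS come first, and a nucleus rich in proteoglycan can swell or leak through an opening. Could we be losing half of it after death, only on the punctured side? The track has had two weeks to fill with repair tissue, the disc stays between its vertebrae, and fixation precedes the wash. A little loss is possible, but half is unlikely.

Then we add 25% potassium iodide, roughly 1.5 M and strongly hypertonic. It could draw water out, but the tissue is fixed, the salt diffuses in, and the exposure is short. If anything, we would expect the wetter sham nucleus to have more to lose, narrowing the gap.

What does the iodide actually mark? Proteoglycan charge normally repels it, but this much salt largely screens that charge, so uptake mainly follows accessible water. Thirty minutes is reasonable for a disc about a millimetre across, and a needle track would help entry rather than hinder it. A fibrotic remnant may stain less distinctly, but that is itself an injury change. At 10 μm, boundary uncertainty is also well short of a twofold difference.

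So we can conclude that puncture caused substantial loss of normal, hydrated nucleus pulposus at two weeks, about half by this stain's measure. That fits a 0.3 mm needle entering such a small disc. We shouldn't treat these as in vivo volumes, and separating initial extrusion from later degeneration would take histology and an early time point.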